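Targeting antibodies are meant to deliver cargo to chosen immune cells. Yet a short peptide cargo can bind cells on its own account, taking the antibody to places its specificity would never predict. Rebuilding with a longer peptide can restore selectivity.

More generally, anything joined to a protein can contribute to its behaviour, and exchanging that part helps reveal the contribution.

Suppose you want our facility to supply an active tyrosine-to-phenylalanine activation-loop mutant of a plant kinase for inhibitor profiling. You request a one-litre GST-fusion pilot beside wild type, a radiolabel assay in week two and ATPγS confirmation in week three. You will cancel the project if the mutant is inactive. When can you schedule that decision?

Both assays would examine the same joined molecule, with GST as the cargo and your kinase as the carrier. Two negatives could therefore end a project that another construct would have supported. Unlike the antibody's trouble, this one has no established mechanism, and a control bearing the same attachment may look perfectly healthy.

Specifically, wild type can work with either GST or MBP while the same conservative loop mutant is nearly inactive with the first and active with the second. We don't know how common this is.

Schedule the decision after a comparison of tags. Order wild type, mutant and kinase-dead protein in both formats at the outset, and use week three for tag removal and equimolar assays of all versions. Cancel only if the mutant is consistently near background. If the formats disagree, book aggregation and stability checks before profiling, and name the tag with every result.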